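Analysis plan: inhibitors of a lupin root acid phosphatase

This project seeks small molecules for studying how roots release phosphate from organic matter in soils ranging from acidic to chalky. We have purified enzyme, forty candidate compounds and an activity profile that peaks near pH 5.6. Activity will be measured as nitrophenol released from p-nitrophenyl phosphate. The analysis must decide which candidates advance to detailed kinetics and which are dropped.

No candidate will be dropped until it has been assayed at both pH 5.6 and pH 8. Screening solely at peak activity could lose useful compounds, because a ligand may stimulate an acid phosphatase there and inhibit it under mildly alkaline conditions. That behaviour has limited support, from bacterial work, and our paired measurements will check whether it occurs in lupin.

Each compound will be tested at 100 µM in acetate and in phosphate-free Tris. Incubation time or enzyme will be increased as needed to obtain measurable, linear rates at pH 8. Samples of 60 µL will be quenched in 100 µL of 3 M NaOH and read at 405 nm.

The outcome is the blank-corrected rate divided by the vehicle rate at matching pH. These ratios will never be pooled across pH. Reproducible inhibition beyond control scatter in either condition will advance a compound, with that pH recorded. Stimulation will trigger a dose series across pH. Confirmation will include varying substrate and inhibitor at the inhibitory pH, measuring Km in both conditions and repeating in a second buffer.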